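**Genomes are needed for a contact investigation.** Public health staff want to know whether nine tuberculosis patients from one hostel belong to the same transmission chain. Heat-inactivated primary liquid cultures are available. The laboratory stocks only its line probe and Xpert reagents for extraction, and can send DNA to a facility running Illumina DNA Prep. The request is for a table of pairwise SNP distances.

Reliable distances need well-covered genomes, so settle extraction first. Pilot the line probe kit, GenoLyse, followed by ethanol precipitation and an equal-volume AMPure XP clean-up. Although its alkali might be expected to prevent tagmentation, this route can deliver coverage similar to CTAB. Do not substitute Xpert buffer, which can produce abundant DNA but no usable library. Screen with a roughly 600 bp mycobacterial PCR, then verify each patient's library, mapping and depth before counting SNPs. Experience with this route is limited, so compare variant calls against CTAB extracts before reporting links.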